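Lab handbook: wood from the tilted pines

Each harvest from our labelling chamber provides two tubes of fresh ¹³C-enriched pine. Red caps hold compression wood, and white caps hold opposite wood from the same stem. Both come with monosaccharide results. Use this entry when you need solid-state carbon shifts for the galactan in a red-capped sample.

1. Run cross-polarisation proton-driven spin diffusion (CP-PDSD). Even fresh, this galactan is too immobile and disordered for mobility selection or INADEQUATE to resolve well.
2. Mix for 30 ms, so that cross peaks stay mostly within residues.
3. Measure opposite wood identically, because it supplies a galactan-poor background.
4. Slice both spectra at 78.5 and 69.5 ppm to select 4-linked and terminal galactose C4, respectively.
5. Calculate compression slice − k × opposite slice to suppress overlap, initially matching cellulose at 89 ppm.
6. Vary k and assign only stationary peaks, since others may be subtraction artefacts.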